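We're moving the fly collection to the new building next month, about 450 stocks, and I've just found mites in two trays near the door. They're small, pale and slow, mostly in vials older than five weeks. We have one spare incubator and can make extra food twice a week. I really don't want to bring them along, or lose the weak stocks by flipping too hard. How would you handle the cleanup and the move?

I'd clean up by rapid transfer now and move only fresh vials. Small, pale, slow mites in old cultures are most likely food mites, which mainly compete with the flies and can be outrun by flipping. Check a few under the microscope, and see whether any are riding on adults.

Today, bag the two trays and quarantine them, ideally in another room. Inspect the rest of the collection, starting with neighbouring trays and the oldest vials, and look around the plugs and pupal cases. Freeze discarded cultures for a couple of days or autoclave them, wash trays in hot soapy water, and wipe benches and fly pads with 70% ethanol. Clean the spare incubator and reserve it for stocks that pass inspection. Use tight, dense plugs, and always handle quarantined stocks last.

For vigorous infested stocks, transfer adults to fresh food every two or three days, three times over, and keep the last vial. That fits your two food batches a week. Inspect it after two to three weeks before calling it clean. For weak stocks, pick mite-free adults under the microscope, put them on fresh food with a little yeast, and transfer only once they have laid. Keep the old vials in quarantine until you see larvae in the new ones. If mites persist, brush a few pupae clean and move them to a fresh vial, or dechorionate embryos in half-strength household bleach for two to three minutes and rinse well. Unaffected stocks just need normal flipping, with nothing kept beyond four weeks.

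Flip everything about a week before the move, spread over two food batches, so that the vials contain larvae. Duplicate weak or irreplaceable stocks and carry the copies separately, in insulated boxes. Leave old cultures, cardboard and used plugs behind. Anything still doubtful should travel separately and stay quarantined for two generations. Check weekly for the first two months, and reorder any stubbornly infested stock-centre lines.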